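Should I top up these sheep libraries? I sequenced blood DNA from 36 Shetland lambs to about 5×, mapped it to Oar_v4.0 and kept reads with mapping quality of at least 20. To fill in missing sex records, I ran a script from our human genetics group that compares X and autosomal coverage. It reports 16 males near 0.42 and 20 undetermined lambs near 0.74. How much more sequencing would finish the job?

That report misses what are almost certainly your 20 ewe lambs, and more reads won't help. On Oar_v4.0, both sexes fall below the theoretical ratios, so ordinary females fail the human cutoff of 0.80.

Plot the ratios (Rx), confirm two separate clusters, and put your cutoffs in the gap. Using each lamb's standard error (SE), start with XX if Rx − 1.96 × SE > 0.65 and XY if Rx + 1.96 × SE < 0.50, leaving the rest undetermined. These values lack independent validation, so check them against any lambs whose sex you know.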